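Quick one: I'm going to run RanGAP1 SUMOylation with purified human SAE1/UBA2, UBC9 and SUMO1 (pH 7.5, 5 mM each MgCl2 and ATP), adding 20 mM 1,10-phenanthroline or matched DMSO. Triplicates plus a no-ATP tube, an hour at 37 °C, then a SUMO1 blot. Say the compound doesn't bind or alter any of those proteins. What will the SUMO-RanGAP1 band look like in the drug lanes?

Matched DMSO cancels the solvent's effect, but it does not cancel anything phenanthroline does to the rest of the mixture. The obvious candidate is magnesium, since the E1 needs MgATP and the chelator is in fourfold excess over the metal.

Affinity matters more than that ratio. Phenanthroline binds transition metals such as zinc and iron tightly, but its association constant for magnesium is only roughly 20 to 40 per molar, against roughly 10,000 or more for ATP. With 5 mM each of magnesium and ATP, a rough calculation gives 4.3 mM MgATP without the compound and 4.2 mM with it, while free magnesium stays near half a millimolar. MgATP would have to fall by well over tenfold to limit the E1. RanGAP1 is also an exceptionally efficient substrate that needs no E3, so an hour's reaction will probably reach a plateau that hides small rate differences.

The other unmatched factor is the physical load of 20 mM compound. This is near the free base's solubility in water, but DMSO and incubation at 37 °C help keep it dissolved. With a pKa near 5, the free base will barely move a buffer at pH 7.5, and only a hydrochloride stock would need neutralising.

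The drug lanes should therefore show a SUMO-RanGAP1 band at the same position and of essentially the same intensity as the DMSO lanes, at roughly 90 kDa if the RanGAP1 is full length. The band should be absent from the no-ATP tube.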